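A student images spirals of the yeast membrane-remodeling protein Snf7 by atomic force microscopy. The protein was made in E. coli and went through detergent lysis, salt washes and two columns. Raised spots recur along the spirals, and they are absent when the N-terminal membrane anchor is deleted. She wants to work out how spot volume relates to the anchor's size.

Suppose each spot contains anchors of total mass M kDa holding n bacterial lipids of volume v, since hydrophobic binding can survive purification. Allowing for tip broadening, its volume in nm³ is

V ≈ 1.2M + nv.

Anchor positions set the spacing regardless of n. Deletion removes both terms together. Neither observation therefore determines n, which could be zero and needs independent measurement.

Extract each construct with chloroform and methanol, and assay phosphorus in the washed organic phase. Subtract a blank, correct for spike recovery and divide by moles of protein. Multiplying by anchors per spot estimates n.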